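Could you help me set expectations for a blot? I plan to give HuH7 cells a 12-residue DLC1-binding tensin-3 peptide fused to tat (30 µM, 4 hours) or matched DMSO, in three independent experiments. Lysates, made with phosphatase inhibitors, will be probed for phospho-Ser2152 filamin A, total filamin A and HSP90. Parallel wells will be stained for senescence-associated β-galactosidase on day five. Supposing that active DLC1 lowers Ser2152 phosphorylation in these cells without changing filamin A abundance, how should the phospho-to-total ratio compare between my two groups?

The phospho-to-total ratio should be lower with the peptide than with DMSO, provided the peptide gets in and activates DLC1. Expect a weaker phospho-Ser2152 band, with total filamin A and HSP90 about the same in both groups.

Tensin-3 binding relieves DLC1 autoinhibition, which your peptide is meant to mimic. Tat delivers cargo within roughly an hour, and regulatory phosphates usually turn over in minutes to hours, so four hours should be enough. The drop will probably be partial because the kinases for this site keep working.

Could tat itself move the ratio, given that the DMSO wells lack it? To change this prediction, it would have to raise Ser2152 phosphorylation enough to cancel DLC1's effect. The short carrier is generally well tolerated at this dose and duration, and there is little reason to expect that.

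Divide phospho by total filamin A in each lane, use HSP90 to confirm even loading, and compare each treated sample with its own experiment's DMSO control. All three pairs should shift downward.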